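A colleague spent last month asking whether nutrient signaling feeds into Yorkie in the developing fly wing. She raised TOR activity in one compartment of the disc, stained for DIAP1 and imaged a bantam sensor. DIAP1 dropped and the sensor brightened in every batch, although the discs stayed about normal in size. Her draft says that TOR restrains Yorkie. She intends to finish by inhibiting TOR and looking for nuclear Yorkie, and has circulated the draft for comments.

The images support two statements: DIAP1 protein is lower, and bantam activity is lower. Excess TOR signaling can produce both with no detectable change in Yorkie activity. Because both molecules protect against apoptosis, a response favoring death could remove them together, and repeating the staining cannot identify the cause.

The essential revision is to measure transcription. She should examine fj-lacZ, ex-lacZ and a minimal Yorkie-responsive diap1 enhancer, with Yorkie knockdown to show that each can decline. She should then compare DIAP1 protein with diap1 transcription. Protein loss beside steady reporters points to a route that bypasses Yorkie.

Her proposed final experiment would probably reinforce the mistake. TOR inhibition increases nuclear Yorkie in the pouch and reduces S168 phosphorylation, yet target transcription falls. Those discs need the same reporter panel, particularly as ex-lacZ may stay flat at 25°C and respond only with stronger GAL4 induction at 29°C.

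Where readouts disagree, she should measure enhancer occupancy by chromatin immunoprecipitation, using 150–200 discs per genotype and IgG, unrelated-locus and Yorkie-knockdown controls. Normal enrichment at diap1 is only two- to threefold. Inducing inhibition throughout grown discs 8–10 hours before dissection will provide enough low-TOR tissue.

The normal disc size also deserves attention, since death can conceal extra growth. She should stain for active caspase, then restore DIAP1, bantam or both at levels that cause no overgrowth alone, and look for enlargement.

A claim of reduced Yorkie activity needs falling reporters, ideally with lower occupancy and unaffected unrelated genes. For now, the draft should report the two decreases and say that a Yorkie-independent explanation is favored. That explanation rests mostly on qualitative negative evidence, and its mechanism is unknown, so her own controlled reporter results will matter.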